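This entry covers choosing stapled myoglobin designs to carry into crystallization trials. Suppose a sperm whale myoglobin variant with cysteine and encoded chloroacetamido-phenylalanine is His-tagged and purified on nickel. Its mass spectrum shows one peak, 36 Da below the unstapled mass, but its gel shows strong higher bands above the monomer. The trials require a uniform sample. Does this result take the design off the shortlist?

1. Keep the design for now. This purification route can give oligomers even at a good staple site. The evidence is limited, and the reason is not established.
2. Take the gel seriously, because one mass peak does not rule out dimer.
3. Run reduced and unreduced samples beside the unstapled parent. Bands that disappear on reduction are disulfides and call for different redox conditions.
4. If the bands survive, express the design untagged, since myoglobin purifies easily by cation exchange. Load in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and elute with a linear gradient to 500 mM NaCl.
5. Concentrate, incubate half overnight near pH 8.5, and exchange both halves into 50 mM potassium phosphate, pH 7.0. Compare them by gel and mass spectrometry, because incubation might either close staples or add dimers.
6. Pass the better half through gel filtration if needed, as untagged preparations can still contain dimer.
7. Send the design to crystallization if it now supplies enough fully stapled monomer with adequate stability and activity. Otherwise, choose another.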